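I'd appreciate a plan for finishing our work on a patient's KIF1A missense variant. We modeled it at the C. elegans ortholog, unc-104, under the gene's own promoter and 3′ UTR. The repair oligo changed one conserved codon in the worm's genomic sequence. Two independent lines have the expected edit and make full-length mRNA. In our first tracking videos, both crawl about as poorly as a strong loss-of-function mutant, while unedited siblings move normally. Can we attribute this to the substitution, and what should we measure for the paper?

Most people would first compare the edited lines with unedited siblings and read the defect as an effect of the substitution. That is the right approach here.

The reading becomes unsafe when a human cDNA has replaced the worm reading frame. Between the native promoter and 3′ UTR, even a normal, correctly transcribed cDNA can resemble a null although its protein could serve at single copy. With PTEN at daf-18, rescue comes from using the native promoter, GFP::T2A, PTEN and the unc-54 3′ UTR, with the selection cassette still downstream. You changed one codon of the worm's own gene, however. There is no foreign cDNA, and the siblings show that the same gene structure supports normal movement. Keep your strains and proceed as follows.

1. Outcross both lines and recover homozygous edited and unedited siblings. Confirm by genotyping that poor movement follows the edit, which makes an unrelated mutation unlikely.

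2. Raise these animals alongside wild type and the established loss-of-function mutant, at one temperature and on the same batch of food. Match them by developmental stage, since sick strains may grow slowly.

3. Record young adults of every genotype on the same day, with equal settling and recording times. Code the plates so that the analyst does not know the strains.

4. Calculate mean crawling speed for each plate and use plates as replicates. Repeat on separate days.

5. Report each line's difference from its unedited siblings with a confidence interval, and show the established mutant for scale. Check that the two lines agree and that the defect is well beyond plate variation.

If the pattern holds, conclude that the substitution strongly impairs UNC-104 function. This supports a damaging effect at the corresponding KIF1A residue, though the paper should make clear that you tested the worm protein.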